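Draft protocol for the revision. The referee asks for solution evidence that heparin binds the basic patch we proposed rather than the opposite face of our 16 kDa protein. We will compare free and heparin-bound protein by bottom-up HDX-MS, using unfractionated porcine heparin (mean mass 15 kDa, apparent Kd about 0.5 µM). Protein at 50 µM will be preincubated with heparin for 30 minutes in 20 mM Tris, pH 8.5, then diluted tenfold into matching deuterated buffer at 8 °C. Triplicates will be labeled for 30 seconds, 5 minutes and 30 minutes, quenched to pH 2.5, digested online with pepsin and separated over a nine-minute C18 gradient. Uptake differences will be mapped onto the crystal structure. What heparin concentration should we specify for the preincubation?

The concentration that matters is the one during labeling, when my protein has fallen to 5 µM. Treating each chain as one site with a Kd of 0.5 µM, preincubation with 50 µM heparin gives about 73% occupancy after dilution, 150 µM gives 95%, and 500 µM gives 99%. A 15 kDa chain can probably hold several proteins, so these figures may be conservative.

Suppose I reached saturation and both faces lost uptake. I could not tell a second site from contacts between proteins or with another stretch of chain, and the referee would have no answer. My calculation counts all those states simply as bound, so using it to choose the dose assumes, untested, that the bound state gives a clean footprint. I could argue that extra chains would spread the proteins apart, or that they would offer more stray contacts, and I cannot settle the direction by argument.

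Here I have to rely on a small amount of experimental evidence. Full-length heparin at equimolar or above can produce apparent protection everywhere, along with poor spectra and missing peptides. Limiting it to about one chain per five proteins can leave a weaker but localized signal, clearest at around 30 seconds. The explanation is uncertain and experience varies among labs, so I need to verify it with this protein.

I will specify 10 µM heparin by chain, or 0.15 mg/ml, for the preincubation. First I will compare 0, 5, 10 and 25 µM in a 30-second deuterium pilot, extending upward only if nothing changes. The triplicates will use the lowest amount that gives repeatable, localized protection with good coverage of both faces.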